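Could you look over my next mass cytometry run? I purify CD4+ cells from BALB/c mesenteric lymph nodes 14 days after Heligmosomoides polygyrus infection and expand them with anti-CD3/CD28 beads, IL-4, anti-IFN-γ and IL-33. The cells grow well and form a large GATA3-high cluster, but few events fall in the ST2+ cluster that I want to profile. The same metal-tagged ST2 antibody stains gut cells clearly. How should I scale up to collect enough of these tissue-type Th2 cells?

A large GATA3+ cluster with little ST2 arises when Th2 cells primed by infection are stimulated through their T cell receptor again. They now need a tissue signal, and anti-CD3/CD28 lowers both the frequency and the number of ST2+ cells even with IL-33 present. Take out the beads before scaling anything up.

Seed total CD4+ cells in uncoated 12-well plates, 1.2 mL per well at 0.5 million/mL, in RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Add 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, and harvest after five days. You can drop IL-4 and anti-IFN-γ. If events are still scarce, add IL-25 and TSLP together at 25 ng/mL each, since neither helps alone, although that product is less well characterized.

Barcode an IL-2-only well and a bead well into the same run. The evidence rests on three days of antibody stimulation, so this also checks your bead format. Count live cells before staining, and choose the condition giving the most GATA3+ST2+FOXP3− cells per well.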